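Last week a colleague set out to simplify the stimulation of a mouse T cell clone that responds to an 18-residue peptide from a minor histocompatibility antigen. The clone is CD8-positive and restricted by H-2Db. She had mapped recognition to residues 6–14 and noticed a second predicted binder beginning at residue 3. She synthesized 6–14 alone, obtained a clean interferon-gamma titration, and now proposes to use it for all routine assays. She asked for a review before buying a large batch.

Go ahead with the exact nine-residue peptide, 6–14. The restricting molecule, H-2Db, is MHC class I, and trimming to the minimal epitope is the right practice for it.

Close trimming deserves caution with class II epitopes. That groove is open at both ends, and native residues three or four positions before the core can contribute severalfold to potency. For those peptides, one keeps four upstream residues by default, even when they include another register's anchor.

A class I groove is closed at its ends. It normally holds a peptide of about eight to ten residues, with the free amino and carboxyl termini bound in conserved pockets. An upstream extension usually hinders binding until a protease removes it, so there is no supporting flank to preserve here. Dropping the start of the second predicted binder is harmless.

Order the batch with free termini and confirm its identity and purity. Titrate it against the pilot lot, include a no-peptide control, and choose a routine dose on the plateau of the interferon-gamma curve.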